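Why might a mass spectrometer miss peptides that are really there? After routine desalting of immune peptides, some have been lost, but others are probably masked by polymers and detergents that came through with them and hinder their ionization.

Now consider sequencing libraries. An enzyme that opens hairpin adapters does well in clean buffer, but poorly in a completed ligation, probably because of a residue nobody has identified. Both methods seem vulnerable to what else is in the tube.

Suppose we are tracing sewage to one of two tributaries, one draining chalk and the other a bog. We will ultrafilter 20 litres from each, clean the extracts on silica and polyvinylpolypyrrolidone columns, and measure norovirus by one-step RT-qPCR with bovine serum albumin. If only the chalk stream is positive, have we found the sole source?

We are comparing signals from unlike liquids, and a liquid that hampers detection can imitate absence. Bog water supplies humic substances where our other examples had detergent or ligation residue. They can survive both columns, so we could clear a polluted stream.

Albumin alone may win back a cycle at best. So add T4 gene 32 protein too, at 25 ng/µL, which can win back five to eight. Because other laboratories have had mixed success, spike norovirus RNA into each extract and into water, with and without it. If the bog extract still trails by more than two cycles, dilute or repurify, and meanwhile call its negative inconclusive.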